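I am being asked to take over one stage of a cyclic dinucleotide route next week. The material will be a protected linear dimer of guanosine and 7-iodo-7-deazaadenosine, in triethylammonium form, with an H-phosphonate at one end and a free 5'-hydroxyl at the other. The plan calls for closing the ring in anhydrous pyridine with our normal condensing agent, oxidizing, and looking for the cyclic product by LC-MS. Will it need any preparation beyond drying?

The iodinated base and the counterion ring a bell. The detritylated monomer, as a triethylammonium salt, is hard to dissolve in acetonitrile and reacts poorly with guanosine phosphoramidite. If I were making that first linkage, I would run it through dichloroacetic acid and pyridine beforehand, even with its DMT already gone.

But my material already has that linkage. My reaction is the cyclization, in pyridine, where a condensing agent activates the H-phosphonate toward the hydroxyl at the other end of the molecule. There is no phosphoramidite coupling in acetonitrile here, and this stage needs no acid pretreatment.

So ordinary preparation will do. I will co-evaporate the dimer with anhydrous pyridine, since water would use up the condensing agent, and redissolve it at our normal dilution to favor ring closure over oligomers. Then I will add the condensing agent, oxidize according to the existing procedure, and submit the sample for LC-MS. I am booking the hood and leaving the plan as written.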